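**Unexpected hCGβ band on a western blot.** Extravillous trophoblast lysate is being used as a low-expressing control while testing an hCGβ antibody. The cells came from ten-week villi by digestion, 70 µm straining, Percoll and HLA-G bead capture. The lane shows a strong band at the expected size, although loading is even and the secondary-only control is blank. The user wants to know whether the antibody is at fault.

Check the cells before replacing the antibody. HLA-G beads also recover weakly positive syncytiotrophoblast fragments, which are rich in hCGβ and are not reliably removed by straining or Percoll. Examine a fresh eluate with Hoechst, looking for large multinucleated bodies among the small cells with single nuclei. Separate the two by micropipette before lysis. For larger quantities, try a roughly 20 µm mesh, verifying this untested option under the microscope. Blot both fractions at equal loading. A band concentrated in the large fraction points to carryover.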